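In LKB1 K78I, isoleucine replaces a lysine that positions ATP. This kinase mutant is widely called dead, yet it can restore gene expression in cells lacking LKB1, probably through leftover activity. The restored function then appears to need no catalysis.

Brain tracing has a comparable problem. Fluorescent reporters built to work only in cells containing the enzyme Cre also express in some without it, and the wrong axons are mapped. Both tools are trusted to be inert because of how they were constructed.

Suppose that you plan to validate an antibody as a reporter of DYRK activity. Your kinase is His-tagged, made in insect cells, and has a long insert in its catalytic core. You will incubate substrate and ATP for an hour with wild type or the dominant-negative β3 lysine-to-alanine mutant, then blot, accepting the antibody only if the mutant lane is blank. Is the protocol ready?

Its negative control is also negative only by design. When such a control leaks, real signal gets assigned to another source. The lysine mutant matches K78I or the leaky reporter, and its band matches the unexpected rescue or stray axon. You could reject a good antibody for apparently binding unphosphorylated substrate.

In a divergent DYRK, this mutant can keep about half its activity despite being strongly dominant negative, and much less active mutants may lack any dominant effect. The evidence is from a single kinase, so find out how yours behaves before judging the antibody.

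1. Add catalytic-aspartate and activation-loop tyrosine-to-phenylalanine mutants, plus substitutions at any atypical loop residues.
2. Purify them alongside wild type, the lysine mutant and a mock preparation.
3. Assay equal amounts under linear conditions, using a readout independent of the antibody, such as radiolabelled phosphate.
4. Calculate percentage activity as 100 × (mutant − mock) / (wild type − mock).
5. Use a well-behaved mutant near background for the negative lane.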